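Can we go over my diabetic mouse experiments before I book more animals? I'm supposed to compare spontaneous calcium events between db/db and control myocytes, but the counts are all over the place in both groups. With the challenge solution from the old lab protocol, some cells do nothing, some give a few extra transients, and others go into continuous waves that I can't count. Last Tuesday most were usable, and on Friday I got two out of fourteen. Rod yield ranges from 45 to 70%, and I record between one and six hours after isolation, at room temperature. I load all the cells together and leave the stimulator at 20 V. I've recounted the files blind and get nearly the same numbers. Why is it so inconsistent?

Most likely your cells start with different calcium loads, and the challenge pushes them across a steep threshold for waves. Healthy cells stay quiet while marginal ones tip into continuous activity. Your blind recount makes scoring an unlikely cause, so I'd hold off on the full cohort.

Isolation quality and cell age are my leading suspects, given your variable yield and five hour spread. Keep one collagenase lot, cannulate quickly, and restore calcium in steps to about 1 mM. Record between one and four hours, using only striated rods that are quiet before the challenge.

Next is loading everything together, since dye leaks and compartmentalizes while later cells wait. Load small batches with identical timing, such as 20 minutes of loading and 20 of de-esterification. A fixed 20 V can also miss some cells and overstimulate others, so pace at about 1.5 times threshold with a constant bath depth. Measure the bath temperature, and make the challenge fresh, especially if it contains isoproterenol, which oxidizes.

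The quickest check costs no mice. Plot your existing outcomes against time since isolation and that day's yield, starting with Tuesday and Friday. If Friday was bad from the first cell, suspect the isolation or solution. Deterioration through the day points to cell age or dye, and missed beats point to stimulation.

Then use two or three control mice to try quarter, half and full strength challenge, with a fresh coverslip each time. Pace at 1 Hz for 30 seconds and count events during a 30 second pause. Pick a strength that triggers events in a minority of controls, leaving room for an increase, and confirm it in one db/db mouse. If none works, measure sparks or unchallenged events after pacing.

Keep the silent and continuously waving cells in the analysis, because excluding them could erase your genotype difference. Score none, discrete or continuous, add time to first event, interleave genotypes, and treat the mouse as the replicate.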